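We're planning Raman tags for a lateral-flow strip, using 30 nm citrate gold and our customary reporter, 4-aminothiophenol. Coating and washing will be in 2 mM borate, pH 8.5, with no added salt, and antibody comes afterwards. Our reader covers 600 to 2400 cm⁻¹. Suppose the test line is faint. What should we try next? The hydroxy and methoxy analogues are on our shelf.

Salt shock is the usual suspect with gold, but your buffer is too dilute for that. Consider instead the interval when the original stabiliser is leaving and protein hasn't yet arrived. Particles then have only their remaining charge to keep them apart.

Your reporter pushes off citrate in just that interval. Any clumps would stay in the tube or lodge in the pad, and a faint line might get a good antibody rejected.

I wouldn't reach for either shelf compound. On 60 nm gold, amino, hydroxy and methoxy all cause aggregation, polar though they are. Stability rises with the Hammett constant, σp, as electron-withdrawing groups maintain negative charge, probably by making the thiol more acidic. I suspect the same order at 30 nm, though the failure point may move.

Order nitro (0.78) and cyano (0.66). Try each at about 4 µM for five minutes, beside amino and uncoated portions, then spin and resuspend all four. Keep those that stay red and match the uncoated absorbance peak, and choose whichever your reader distinguishes best from the membrane.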